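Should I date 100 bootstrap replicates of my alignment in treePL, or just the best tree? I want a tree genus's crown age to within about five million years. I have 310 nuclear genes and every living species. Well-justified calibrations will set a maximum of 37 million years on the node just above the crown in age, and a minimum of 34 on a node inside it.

**Best answer:** Missing the earliest branch is the usual fear with crown ages, but you have every species.

Both options rely on one alignment, and replicates cannot expose a choice that they all share. Vesicle fusion assays, for instance, can replicate nicely yet give another answer when the probes change sides. In treePL, a different assembly, alignment or sample filter can shift an age by many times its bootstrap width.

That requires room to move, as when the age is extrapolated from one distant fossil. Your crown lies between an ancestor no older than 37 and a descendant no younger than 34. Since treePL enforces those bounds, altered branch lengths can only move it within a window that already meets your needs.

Use the alignment that you have. Cross-validate smoothing, date the bootstraps to show sampling error, and report their interval alongside the two calibrations.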